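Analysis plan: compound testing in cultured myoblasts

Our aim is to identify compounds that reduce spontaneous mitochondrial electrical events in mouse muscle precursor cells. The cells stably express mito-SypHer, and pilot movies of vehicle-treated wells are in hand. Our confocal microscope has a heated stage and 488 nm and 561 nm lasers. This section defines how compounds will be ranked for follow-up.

We will acquire TMRM and SypHer concurrently, at least once per second. Events will be sudden, reversible TMRM losses, scored as coupled when local SypHer rises within about one frame. Each cell will yield two endpoints: events per minute, and coupled events divided by all events.

Ranking will use the first, with the second reported alongside. Ranking by flashes could reward compounds that merely block the pH response to depolarization while electrical activity continues. Because published evidence is mixed, the analyst must check beforehand that vehicle controls reach roughly 90% coupling.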